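You might see a calcium chelator stop Clostridioides difficile spores from germinating and decide that they need a calcium signal. Yet they can germinate with none added. The chelator probably also strips away traces needed for a separate job, as a cofactor.

Now take trypsinogen, an enzyme precursor activated by removal of its front segment. Replace that segment with a new cleavage site, and you get less protein and less activity. You blame the site, but the old segment possibly helped with folding. Each time, we seem to have taken away two things and counted one.

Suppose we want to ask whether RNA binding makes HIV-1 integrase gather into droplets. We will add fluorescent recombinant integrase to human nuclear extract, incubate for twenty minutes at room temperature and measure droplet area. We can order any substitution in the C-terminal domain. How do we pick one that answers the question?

We are about to subtract something again, so let's count what goes. Our mutation is the chelator, and RNA binding is the signal. What matches the trace cofactor? You couldn't guess its name, but it is binding to INI1/SMARCB1, a nuclear protein. If INI1 helps droplets form, RNA will get the credit.

These two partners need the same residues, and the familiar mutants K264A/K266A and R269A/K273A weaken both about equally. Checking folding, catalysis and LEDGF binding won't show you that. So test each candidate domain against TAR RNA and INI1 residues 183–304 side by side, below saturation, in about 100 mM NaCl. You want RNA binding lost and INI1 binding near wild type. No substitution tested has managed it, and if yours loses both, fewer droplets implicate only the shared surface.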